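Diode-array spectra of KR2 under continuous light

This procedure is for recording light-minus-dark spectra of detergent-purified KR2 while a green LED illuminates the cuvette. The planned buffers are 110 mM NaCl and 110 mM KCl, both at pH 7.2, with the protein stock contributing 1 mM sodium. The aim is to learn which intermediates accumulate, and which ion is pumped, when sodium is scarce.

1. Prepare a third sample with 1 mM sodium at pH 7.2 and no potassium, because KCl cannot be presumed inert. Under flash excitation in these conditions, 110 mM KCl brings out a small signal from the otherwise barely visible, red-shifted O intermediate.
2. Record both low-sodium samples under identical illumination. Labs' results differ, and you are using continuous light, so measure KCl's contribution yourself.
3. Report any difference as KCl-dependent. Since O's presence or absence cannot identify the pumped ion, make that assignment from transport measurements.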